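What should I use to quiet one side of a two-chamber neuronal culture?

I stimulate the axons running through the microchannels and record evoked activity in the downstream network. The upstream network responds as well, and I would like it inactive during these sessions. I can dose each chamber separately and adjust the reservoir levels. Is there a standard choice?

Best answer: Give the upstream chamber CPP together with CNQX, starting at 50 µM of each, and raise the downstream level by roughly 2 mm. Blocking NMDA and AMPA/kainate receptors stops glutamate-driven bursts, yet the axons still carry your stimulus. Avoid TTX for this job. It can abolish most downstream responses while spontaneous activity there looks healthy, apparently by getting into the channels against the flow. That explanation has not been verified directly. Test your own setup by stimulating before and 20 minutes after dosing: only the upstream response should disappear.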